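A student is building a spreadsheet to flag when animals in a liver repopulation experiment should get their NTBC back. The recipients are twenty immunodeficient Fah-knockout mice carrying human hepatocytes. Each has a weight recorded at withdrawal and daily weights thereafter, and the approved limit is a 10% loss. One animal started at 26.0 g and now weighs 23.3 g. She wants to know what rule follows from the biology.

The usual rule restores NTBC when weight falls, and its weakness is that weight reports liver damage only indirectly. That matters in Fah-deficient rats, whose weight is unreliable and who survive withdrawal for only about ten days. They require a precalibrated timetable, typically seven days at 0.2 mg/L and four at 5 mg/L, with nine-day injury phases already often fatal.

These animals are mice, so the reasoning runs differently. Withdrawal lets harmful tyrosine metabolites accumulate, the liver deteriorates, and weight declines. A trigger works when the warning it gives exceeds the weighing interval plus the time needed for rescue. Mice decline over four to eight weeks, leaving daily weighing enough room.

The ordinary calculation therefore stands. With withdrawal weight W₀ and current weight W, fractional loss is (W₀ − W)/W₀. Setting this to 0.10 gives the rule: restore NTBC when W ≤ 0.90W₀.

Here the threshold is 23.4 g, so this mouse gets NTBC today. Resume withdrawal after recovery, and rescue any visibly ill animal regardless of weight.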